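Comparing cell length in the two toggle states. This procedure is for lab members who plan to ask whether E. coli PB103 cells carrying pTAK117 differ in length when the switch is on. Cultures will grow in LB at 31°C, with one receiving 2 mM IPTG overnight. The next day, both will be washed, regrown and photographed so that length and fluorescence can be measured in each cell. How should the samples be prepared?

The standard induction suits this work. Dose needs extra attention when the question is how brief an exposure the toggle can remember, because 2 mM misses short pulses that 10 mM can record. Here the overnight incubation simply puts cells into the state you want to examine, and the minimum pulse plays no part in the comparison.

1. Divide one starter culture between two tubes of LB with the usual selection. A shared starter keeps differences in culture history from being mistaken for an effect of the switch.
2. Add 2 mM IPTG to one tube, and grow both overnight at 31°C. This concentration works under sustained induction, and the night extends well past the few hours needed for switching to begin.
3. Keep a portion of the induced culture growing in fresh medium with IPTG. It provides a positive control for fluorescence.
4. Wash the two main cultures twice in inducer-free LB. Washing removes the IPTG, and treating both alike keeps handling out of the comparison.
5. Dilute them to the same density and regrow for three hours. Length changes with growth phase, so the cultures should be at comparable densities when photographed.
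6. Image at least 500 cells per condition with fixed settings. Set the fluorescence threshold from the uninduced culture, so that a cell need not match the brightest control to count as on.
7. Record each cell's length together with its state. This keeps any off cells in the induced culture from being counted in the wrong group.
8. Note the dose, the fraction on and the time since washing, so that later preparations can be matched to this one.

Use the single overnight dose of 2 mM, and put any spare effort into independent repeats of the length measurement.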